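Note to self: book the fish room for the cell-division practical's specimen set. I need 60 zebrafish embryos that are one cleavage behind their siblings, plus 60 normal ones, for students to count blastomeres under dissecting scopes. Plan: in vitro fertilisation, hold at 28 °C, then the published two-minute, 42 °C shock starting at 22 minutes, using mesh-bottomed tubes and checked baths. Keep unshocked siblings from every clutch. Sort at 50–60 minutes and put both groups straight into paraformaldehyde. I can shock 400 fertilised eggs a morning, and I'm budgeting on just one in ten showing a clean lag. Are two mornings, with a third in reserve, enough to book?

Two mornings give 800 shocked eggs, and one in ten gives 80 usable embryos against a need for 60. Counting noise alone is about eight or nine embryos, so the margin is reasonable. Differences between clutches will matter more, but two mornings still suffice at a 7.5% yield, and the reserve brings the break-even point down to 5%.

The heat does more than delay a division. By disturbing the centrosomes it can make an embryo skip a cleavage while its DNA goes on replicating, which doubles the ploidy, and it will kill or deform some eggs outright. Altered ploidy and poor later survival would matter if these fish were to be raised, but they will be fixed at about an hour and used only for counting cells. Immediate damage is already allowed for by discarding nine in ten. The mesh-bottomed tubes exchange water quickly, so they should neither blunt the pulse nor prolong it, and the baths are checked.

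Handling could blur the comparison, since dishes cool on a microscope stage and cleavages come only about fifteen minutes apart. However, in vitro fertilisation synchronises each clutch, and the unshocked siblings show the stage actually reached. At 50 to 60 minutes they should be arriving at four cells while the lagging embryos show two. Unfertilised eggs do not form two regular blastomeres, so they are unlikely to pass as a clean lag. Paraformaldehyde takes a little time to penetrate and makes embryos more opaque, but both groups go in straight away, and two versus four large blastomeres should remain easy to distinguish under a dissecting scope. Fixation also means that specimens from different mornings can be pooled without drifting in stage.

Nothing in the procedure undermines what the students need to see, and the first morning's tally will reveal the real yield without a separate trial. Book the two mornings with the third in reserve, as planned.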